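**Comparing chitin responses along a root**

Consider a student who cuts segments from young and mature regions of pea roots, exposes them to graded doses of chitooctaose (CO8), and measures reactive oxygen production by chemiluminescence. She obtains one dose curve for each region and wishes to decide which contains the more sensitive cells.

Each curve arises from two simultaneous processes: receptors detect CO8 while chitinases dismantle it. Faster destruction can therefore resemble poorer perception. Medicago roots can eliminate about half within 10 minutes. For pea, establish the rate by mass spectrometry of the bathing liquid.

To limit destruction, soak segments for 30 minutes in the chitinase inhibitor acetazolamide at 1 mM, and maintain that concentration throughout CO8 exposure, because secretion continues. Fit dose curves for these and for solvent controls. Report both, but compare regions using the inhibited EC50 values, remembering that some loss persists.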